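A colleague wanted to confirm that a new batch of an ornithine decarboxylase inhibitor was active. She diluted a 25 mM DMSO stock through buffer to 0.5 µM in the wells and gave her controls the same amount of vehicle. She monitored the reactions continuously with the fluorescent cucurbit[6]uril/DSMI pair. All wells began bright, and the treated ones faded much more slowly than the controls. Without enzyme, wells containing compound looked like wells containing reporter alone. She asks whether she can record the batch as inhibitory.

She should accept the result and calculate inhibition in the ordinary way. That means fitting the initial slopes within the reporter's linear range, subtracting the enzyme-free slope from each, and reporting 100 × (1 − treated slope/control slope) with the variation between replicates.

A reviewer does have reason to look at the solvent in this assay. DMSO can occupy cucurbit[6]uril in place of the dye, and around 0.056% is enough to halve the fluorescence. At a customary 0.5%, treated and control wells would both start dim, leaving putrescine little dye to displace.

Her dilution, however, runs from 25 mM to 0.5 µM, which is 50,000-fold. The wells therefore hold 0.002% DMSO, below the working limit of about 0.005%. That limit is approximate and shifts with reporter and buffer concentrations, but her enzyme-free wells confirm that neither the compound nor its solvent is dimming this reporter.

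The slower fading thus reflects slower putrescine production. She can log the batch as active at 0.5 µM, note the substrate concentration and keep her protocol.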